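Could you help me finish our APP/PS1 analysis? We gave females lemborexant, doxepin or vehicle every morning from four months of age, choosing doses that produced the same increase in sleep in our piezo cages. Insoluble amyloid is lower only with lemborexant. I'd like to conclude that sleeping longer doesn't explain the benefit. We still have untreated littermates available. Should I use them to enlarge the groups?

Use them for EEG/EMG. Piezo can mistake quiet wakefulness for sleep, especially under doxepin, and larger groups would only make that biased estimate more precise.

Give each implanted littermate all three treatments at your usual doses and hour, in balanced order with washouts. Estimate lemborexant minus doxepin for EEG total and NREM sleep. The match holds only if both confidence intervals exclude gaps that are substantial beside the gain over vehicle. Otherwise, reset the doses by EEG.

For now, write that amyloid differed despite similar piezo estimates. Longer sleep could still explain it.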